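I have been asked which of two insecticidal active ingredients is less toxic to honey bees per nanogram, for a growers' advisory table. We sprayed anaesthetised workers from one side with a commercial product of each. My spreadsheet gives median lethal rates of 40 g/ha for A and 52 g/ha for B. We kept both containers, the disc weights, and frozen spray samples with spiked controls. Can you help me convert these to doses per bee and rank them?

Rates like these usually arise by multiplying the mass of product in each litre by its labelled content and the sprayer's calibrated output. Each curve therefore inherits any error in its own label, and errors in two containers need not cancel. Content can fall short by around a quarter or exceed the label by well over a third. If A were 20% overstrength and B 20% understrength, your values would become 48 and about 42 g/ha, reversing the order. Little is known about how common such gaps are, so let measurements decide.

1. Assay three representative portions from each container by validated chromatography against certified standards. Examine recovery and agreement, and rerun unexpected results.

2. Work out each solution's expected concentration as product added (g/L) × assayed content (g/kg) ÷ 1000.

3. Analyse the frozen sprays, judging storage losses from the spiked controls. Investigate mismatches for settling, breakdown, or mixing or analytical mistakes.

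4. Convert the disc weights to volume per area, taking 1 µL/cm² as 100 L/ha.

5. Multiply each measured concentration by its measured deposit to obtain g/ha, and refit both mortality curves with confidence intervals.

6. Convert to ng/bee by multiplying the delivered rate by 10 and by 1.05 cm², the mean apparent exposed area for bees treated like yours.

7. Treat that conversion as approximate, because the area can differ between products by twofold or more. For a ranking this close, spray extra bees with each product, freeze them immediately and use their measured residues to convert rate to dose. Prepare those sprays at 1000 × target rate ÷ (deposit × assayed content) grams per litre, again checking solutions and deposits.

Rank the ingredients only if the corrected doses are clearly separated. Otherwise, the table should say that these tests do not distinguish them.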